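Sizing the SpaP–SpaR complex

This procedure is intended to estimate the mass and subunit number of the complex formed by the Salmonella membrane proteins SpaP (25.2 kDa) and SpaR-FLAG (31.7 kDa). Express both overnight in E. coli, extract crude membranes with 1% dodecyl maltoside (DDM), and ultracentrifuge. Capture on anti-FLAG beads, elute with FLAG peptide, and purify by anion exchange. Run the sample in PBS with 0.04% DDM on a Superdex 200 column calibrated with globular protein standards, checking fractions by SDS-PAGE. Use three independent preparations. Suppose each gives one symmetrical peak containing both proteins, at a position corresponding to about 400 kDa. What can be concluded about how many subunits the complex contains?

Gel filtration measures the hydrodynamic size of the whole particle, including bound detergent, which the globular standards lack. A free DDM micelle is roughly 70 kDa, and a complex with many transmembrane helices can bind about its own mass in detergent and lipid. Dividing 400 kDa by the subunit masses would suggest 13–16 subunits, but the true number could be half that or fewer. Replicates share this bias.

SpaP and SpaR appear to form a stable, uniformly sized complex, but its subunit number cannot be determined from this peak. Measure the protein mass by multi-angle light scattering with UV and refractive index detection, or determine stoichiometry by native mass spectrometry.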